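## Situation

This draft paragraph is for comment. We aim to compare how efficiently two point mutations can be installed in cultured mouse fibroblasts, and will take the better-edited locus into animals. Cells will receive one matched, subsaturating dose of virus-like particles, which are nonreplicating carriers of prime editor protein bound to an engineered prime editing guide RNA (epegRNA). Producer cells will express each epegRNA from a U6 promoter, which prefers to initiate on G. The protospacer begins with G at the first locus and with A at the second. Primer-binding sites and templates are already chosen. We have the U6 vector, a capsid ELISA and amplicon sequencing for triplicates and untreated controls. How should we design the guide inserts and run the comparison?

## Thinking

The first spacer can go in unchanged, so my real choice concerns the second. I could keep its A, replace that with G, or put a G in front. Adding one preserves all twenty matched bases, and I know Cas9 usually tolerates it, so that is my starting preference.

Now suppose the first locus wins. Would I see the same thing if it were no easier to edit? I would if its particles carried more working guide. The ELISA counts capsids whether or not they hold active editor, and the fibroblasts cannot make more guide, so at a subsaturating dose any shortage in the producers could pass straight into the editing percentage. Triplicates would faithfully repeat that bias. This argues against relying only on the native A. U6 can start on A, but yield and start position may differ.

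Does the added G remove the ambiguity? It matches the initiating base, but leaves only the second guide with a 21-base spacer, which occasionally reduces activity. Extending both would look symmetrical without ensuring equal effects, since those depend on the guide. Substitution matches length but introduces a mismatch. No single insert is certainly neutral, though two versions at the second locus would show whether this choice changes the winner, using assays already available.

The different templates could also affect RNA folding and loading. However, they are fixed and will presumably enter the animals in these same particles, so their effects belong in the comparison. I therefore see no need for a separate loading assay. Sequencing background could imitate a weak edit, but the untreated controls cover that.

I would keep the first guide's native twenty bases, add a 5′ G to the second, and include its native A version as one extra arm. I would produce all three side by side, match capsid doses and sequence the triplicates, then compare the first locus with the better version of the second. I am fairly confident this picks the better reagent for animals, without establishing which locus is intrinsically more editable.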